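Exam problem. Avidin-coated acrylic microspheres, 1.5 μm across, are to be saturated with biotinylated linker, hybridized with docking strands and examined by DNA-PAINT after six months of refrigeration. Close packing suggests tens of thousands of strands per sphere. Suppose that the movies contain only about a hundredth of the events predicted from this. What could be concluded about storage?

Model answer. The baseline is a geometric estimate that nobody has measured. Fitting molecules onto a surface doesn't ensure that a probe can use them, so such estimates can run high from the start. Here, sites that imagers never could use would be misread as sites lost in storage.

No decay has been shown. Even fresh 1 μm streptavidin beads prepared this way can give just hundreds of sites, a thousandfold below capacity and well below packing estimates. Crowding is a possible, untested cause, and acrylic needs its own check.

Measure fresh and stored spheres alike. Image them whole with HILO and astigmatism, at about one event per site (500 pM for 30 minutes at 10⁶ M⁻¹ s⁻¹). Count individual events and invert a kinetic simulation to obtain sites per sphere. Infer deterioration only if the stored distribution falls below the fresh one.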